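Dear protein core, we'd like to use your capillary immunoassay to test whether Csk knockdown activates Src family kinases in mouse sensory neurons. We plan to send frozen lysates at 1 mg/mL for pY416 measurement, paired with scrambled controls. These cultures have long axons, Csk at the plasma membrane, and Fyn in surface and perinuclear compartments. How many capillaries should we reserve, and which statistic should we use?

Both answers depend on your samples, each of which merges compartments that may respond unequally. A local increase shrinks when added to signal that stays level or falls. In fly follicle cells, for instance, an enzyme's local pulses disappear once the measurement region covers the cell's whole base.

Your internal Fyn might likewise obscure a surface response, and we would return a precise but misleading negative.

In cortical neurons, Csk depletion can activate membrane-associated kinase with hardly any gain in total pY416, probably owing to dilution. Whether sensory neurons do so needs a pilot. Please biotinylate the surface of intact cells at 4°C, quench, and extract in SDS-free 1% Triton so that kinases remain bound to labelled proteins. Keep some input, capture the rest on streptavidin, and send us both input and eluate.

Reserve four pY416 capillaries per pair, plus controls. We'll report both signals, divide the knockdown's pull-down-to-input ratio by the control's, and use the pilot's effect and spread to size a one-sample t test against one.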